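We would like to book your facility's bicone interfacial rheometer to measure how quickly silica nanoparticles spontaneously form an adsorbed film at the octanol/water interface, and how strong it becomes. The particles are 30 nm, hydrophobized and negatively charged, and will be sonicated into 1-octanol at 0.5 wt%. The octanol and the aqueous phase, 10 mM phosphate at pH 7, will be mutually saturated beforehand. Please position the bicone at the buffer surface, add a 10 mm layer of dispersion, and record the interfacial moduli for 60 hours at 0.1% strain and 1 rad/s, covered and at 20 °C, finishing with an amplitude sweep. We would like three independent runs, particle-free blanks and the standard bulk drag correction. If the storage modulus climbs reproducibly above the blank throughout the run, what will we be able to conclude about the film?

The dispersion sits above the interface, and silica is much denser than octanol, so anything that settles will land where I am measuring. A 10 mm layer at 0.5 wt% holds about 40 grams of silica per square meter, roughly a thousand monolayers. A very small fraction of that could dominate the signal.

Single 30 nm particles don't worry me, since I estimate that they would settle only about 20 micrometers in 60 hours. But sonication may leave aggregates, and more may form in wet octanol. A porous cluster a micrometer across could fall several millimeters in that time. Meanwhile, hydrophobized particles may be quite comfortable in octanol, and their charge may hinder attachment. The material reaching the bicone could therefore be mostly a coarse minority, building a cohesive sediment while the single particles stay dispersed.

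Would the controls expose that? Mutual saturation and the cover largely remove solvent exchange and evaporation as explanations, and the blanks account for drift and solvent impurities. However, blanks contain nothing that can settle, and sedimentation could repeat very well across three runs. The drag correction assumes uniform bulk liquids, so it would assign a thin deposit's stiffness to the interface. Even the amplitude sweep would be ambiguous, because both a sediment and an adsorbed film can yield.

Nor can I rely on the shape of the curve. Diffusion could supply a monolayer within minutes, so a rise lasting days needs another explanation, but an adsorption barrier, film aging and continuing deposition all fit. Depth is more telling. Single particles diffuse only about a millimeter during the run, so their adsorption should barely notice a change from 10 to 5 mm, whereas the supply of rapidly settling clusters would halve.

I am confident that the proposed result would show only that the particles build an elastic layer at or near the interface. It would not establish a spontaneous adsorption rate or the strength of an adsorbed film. Even matching curves at two depths would leave the matter open, because clusters that fall only a millimeter or two would deposit equally under both. What I need to know is whether the dispersion stays stable in wet octanol for the whole run. If dissolved water weakens the repulsion between particles, saturating the oil beforehand could encourage settling from the outset, and aggregates removed at the start would simply form again.

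I would hold the booking for a 60 hour standing test, comparing dispersions in dry and saturated octanol in vessels that match the cell's material and oil depth. Growing haze or a falling supernatant concentration would show when trouble begins. Alongside it, I would look for adsorption directly by measuring pendant drop tension against a blank. If water promotes settling, we should start with dried oil and interpret only the period before appreciable deposition. Without independent support for adsorption, I would not report either the rise or the final sweep as a property of a film.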